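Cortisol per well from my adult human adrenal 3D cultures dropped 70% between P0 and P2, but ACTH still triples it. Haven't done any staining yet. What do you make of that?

My best bet is that you have fewer steroidogenic cells per well, and those remaining still work. The preserved threefold response shows that ACTH signalling is intact in some cells, but says little about how many. In order of likelihood, I'd consider these causes:

1. Cortical cells are being lost or diluted. Adult cortex has limited capacity to divide, so splitting can spread it thinner while stroma takes over. Passage as clusters, replate densely, and deplete fibroblasts by preplating on plastic for 30 to 60 minutes. If you use Matrigel domes, the cells tend to adhere and be lost at each split. Try matrix-free suspension on low-adhesion plates, where they can expand until about passage three, and compare recovery.
2. Each cell is making less. CYP17A1 and CYP11B1 fade without ACTH, and strong Wnt signalling holds back fasciculata identity. Try three to five days of 1 to 10 nM ACTH or 10 µM forskolin with reduced Wnt and R-spondin, if you use them.
3. The comparison is uneven. Freshly isolated cells carry cholesterol stores that flatter P0, and recently split cells need to recover. Match days since plating, medium volume and collection time.

Start by normalising cortisol to DNA or cell count, then stain P2, and P0 if available, for SF-1 and CYP11B1. If the drop vanishes per cell, it's simply numbers. A smaller SF-1-positive fraction points to stromal overgrowth, while retained SF-1 with weak CYP11B1 suggests lost differentiation.

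If output doesn't recover, run functional experiments at P0 or P1, with each donor as its own control.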